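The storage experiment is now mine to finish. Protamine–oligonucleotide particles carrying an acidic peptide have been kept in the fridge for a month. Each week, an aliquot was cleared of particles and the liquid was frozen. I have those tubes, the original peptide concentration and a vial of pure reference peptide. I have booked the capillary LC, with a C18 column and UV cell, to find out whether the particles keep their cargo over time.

I need a change in peak area to mean a change in free peptide. If ageing particles shed protamine too, that may not hold. Acidic peptide can be partly retained in a reversed-phase instrument when protamine is low, then turn up in the injection that follows. Better recovery in later samples could pass for leakage, and pure reference solutions would be the most exposed to loss. I can't count on extra organic solvent to solve it.

Since the particles are already out, I can supplement everything without shifting their binding. Each 190 µL portion, whether calibrant or time point, gets 10 µL of protamine at 1.5 mg/mL. I'll look for precipitate and make sure the two components resolve.

The resulting 75 µg/mL has little evidence behind it beyond one peptide and setup. Before using my samples, I'll run the most concentrated calibrant both ways, chasing each with protamine alone. If the supplemented one still leaves a peptide peak behind, I'll go higher. I'll also confirm that further protamine no longer increases the area.

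Then each week's retained percentage is 100 × (1 − free/original), with calibrants entered at their unsupplemented concentrations.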